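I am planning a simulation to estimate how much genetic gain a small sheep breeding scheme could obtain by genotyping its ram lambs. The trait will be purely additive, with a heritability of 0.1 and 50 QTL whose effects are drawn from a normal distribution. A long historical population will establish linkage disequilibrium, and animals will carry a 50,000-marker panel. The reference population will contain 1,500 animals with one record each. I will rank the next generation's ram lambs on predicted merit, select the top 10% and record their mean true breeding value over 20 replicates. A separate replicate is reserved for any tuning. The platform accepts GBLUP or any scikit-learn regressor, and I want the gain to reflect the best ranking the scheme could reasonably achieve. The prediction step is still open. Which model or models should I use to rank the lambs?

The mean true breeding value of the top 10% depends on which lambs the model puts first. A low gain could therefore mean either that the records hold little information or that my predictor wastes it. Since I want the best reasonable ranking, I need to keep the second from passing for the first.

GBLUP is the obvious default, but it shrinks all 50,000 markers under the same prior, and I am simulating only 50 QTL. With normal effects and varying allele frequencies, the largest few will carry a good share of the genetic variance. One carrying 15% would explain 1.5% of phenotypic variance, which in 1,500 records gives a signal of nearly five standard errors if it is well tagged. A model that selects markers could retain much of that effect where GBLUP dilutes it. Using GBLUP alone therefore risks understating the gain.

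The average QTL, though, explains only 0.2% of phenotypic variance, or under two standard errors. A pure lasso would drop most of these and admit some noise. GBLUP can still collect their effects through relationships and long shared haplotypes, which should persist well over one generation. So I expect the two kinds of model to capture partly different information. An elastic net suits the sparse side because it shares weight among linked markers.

Does a random forest need interactions to be useful here? Each split chooses the most informative of the markers offered, so a strong region gets picked repeatedly while most empty ones are passed over. That is marker selection too, and it works on a purely additive trait. Individual trees will fit plenty of noise, but averaging many of them with reasonably large leaves limits the damage. Their predictions may be compressed, which costs nothing when I only need a ranking. With a few QTL carrying so much of the variance, a forest could beat GBLUP even on these records, and leaving it out risks understating the gain.

I will run a random forest, an elastic net and GBLUP on the same 20 replicates. I will tune the forest's leaf size and markers per split, along with the net's penalties, on the reserved replicate and then freeze them. My estimate will be the gain from the model with the best overall mean, reported with its paired difference from GBLUP and the standard error.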